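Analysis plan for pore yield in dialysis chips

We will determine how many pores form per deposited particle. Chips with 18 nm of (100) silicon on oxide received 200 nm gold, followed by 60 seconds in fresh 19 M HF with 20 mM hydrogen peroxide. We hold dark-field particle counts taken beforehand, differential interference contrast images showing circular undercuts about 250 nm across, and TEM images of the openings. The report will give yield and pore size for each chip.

Count each circular undercut as one round pore, and divide by the initial particle count in the same area. This reading would be unsafe near 0.15 M peroxide, where large gold particles can cut sideways slits through thin silicon on oxide despite abundant HF. These chips were etched at 20 mM, which favors round, self-limited pores, and their circular undercuts agree. The standard analysis therefore stands, with no change to the bath. Report each chip's yield alongside the mean and standard deviation of its TEM diameters.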